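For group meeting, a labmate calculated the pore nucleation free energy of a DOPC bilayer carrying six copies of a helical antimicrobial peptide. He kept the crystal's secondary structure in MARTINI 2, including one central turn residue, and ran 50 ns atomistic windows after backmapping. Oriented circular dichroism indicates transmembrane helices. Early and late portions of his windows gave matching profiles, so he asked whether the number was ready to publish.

Short atomistic windows largely retain the peptide shapes they inherit. His single turn residue can admit long-lived U shapes, making the pore tens of kJ/mol more expensive, and early and late blocks would share that error. Our advice was to follow the spectra, declare one unbroken helix in MARTINI 2, and redo the pore preparation before publishing. Reports from other groups vary, so he should test this explanation by comparing U-shaped and spanning counts in the old and new runs, before and after conversion, and present both profiles separately.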